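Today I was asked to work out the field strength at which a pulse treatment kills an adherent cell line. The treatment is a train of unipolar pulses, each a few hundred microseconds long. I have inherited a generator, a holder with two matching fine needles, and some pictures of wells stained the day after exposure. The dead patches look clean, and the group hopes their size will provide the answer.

The edge of a patch marks the lethal field only if I know the field there and the edge has stayed put. I doubt both.

From about 100 µs upward, lethal trains can wrap a fine cathode in gas. Bubbles insulate, shifting current around both needles. Lost voltage would tend to exaggerate the threshold, but local errors could run either way, so I cannot correct the old pictures.

The day's delay matters too. Dead cells float away and living ones recolonize the rim, leaving a tidy but smaller patch. With field varying roughly as 1/r, a retreat from 0.5 to 0.4 mm would add about 25% to my answer. I need fresh wells.

1. I will fit a 1.2-mm cathode to reduce its surface field, with a 0.5-mm anode 2.2 mm away, center to center.
2. I will compute the field for those electrodes, my well, and my liquid depth at 1 V, sampling 5 µm above the growth surface.
3. I will pulse in medium buffered with 25 mM HEPES, adjusting the voltage until the edge sits 0.3–1 mm from the anode.
4. I will add propidium at 2–4 hours. Adding it within minutes would count cells destined to reseal.
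5. I will measure r from the anode's center to the edge, square to the line connecting the electrodes. The cathode side is prone to peeling.
6. I will multiply the applied voltage by the computed field per volt at r.

Other groups have had uneven results, and the bubble fix rests on qualitative observations. I will therefore watch for gas during my strongest train and stain separate wells out to 24 hours, keeping the time with the biggest lesion after resealing. Slowly dying cells may need longer than four hours. I will also check heating with a thermochromic sheet and confirm that another voltage shifts the edge but preserves the threshold. The number will describe only this train in monolayers.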